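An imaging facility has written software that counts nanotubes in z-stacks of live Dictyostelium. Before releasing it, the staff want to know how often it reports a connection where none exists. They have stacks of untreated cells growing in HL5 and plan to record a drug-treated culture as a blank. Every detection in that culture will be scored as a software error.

Let T be the true number of tubes per 100 cells, s the fraction detected, and F the false detections per 100 cells. The software reports

C = sT + F.

For a working detector, C equals F only when T is essentially zero. The blank therefore has to be chosen by its effect on tubes.

Latrunculin seems suitable because it dismantles F-actin. Yet Dictyostelium makes tubes in either latrunculin A or B, possibly using microtubules, and 10 µM latrunculin B drives T to roughly 25 times normal. Correct detections would be scored as mistakes, and tuning them away would teach the software to miss real tubes.

Cytochalasin D at 50 µM should instead bring T close to zero. Expose cells for 20–60 minutes at 22 °C and image them alive in the drug.

Because this has had little independent testing, inspect four DMSO-matched cultures by eye: vehicle, latrunculin B, cytochalasin D and the combination. Numerous tubes under latrunculin, with none under either cytochalasin treatment, justify setting T ≈ 0. Then, for cytochalasin alone,

F ≈ 100 × detections / cells.

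The drug also changes cell shape, so compare this estimate with manually checked untreated images.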